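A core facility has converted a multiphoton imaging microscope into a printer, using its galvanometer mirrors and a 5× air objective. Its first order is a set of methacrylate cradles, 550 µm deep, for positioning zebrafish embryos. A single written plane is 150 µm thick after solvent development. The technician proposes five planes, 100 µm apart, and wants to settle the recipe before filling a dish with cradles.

The telling detail is that the 150 µm was measured on a plane with no neighbours, so no joint between planes has yet faced the solvent.

**Question 1. Why might five planes fail to give 550 µm?**

The expression (N − 1)s + h, for N planes of thickness h at separation s, applies only if the stack survives development. A low-magnification lens makes long voxels whose ends are probably poorly cured. Planes meeting there may contract, deform or come apart despite overlapping. The workable separation can be about five times smaller than one plane implies.

**Question 2. What should the technician measure instead?**

The technician should measure developed blocks as tall as the cradles. Single planes serve first to identify powers and speeds that survive, since a visible feature may still wash away. Next come 100 × 100 × 550 µm blocks, with separation varied against power at several speeds, using the production line spacing and dish treatment. Separations of 10–100 µm in 10 µm increments take the search below a tenth of the plane's thickness. After the same development as the cradles, the blocks are imaged side-on, for which the microscope's own fluorescence mode may serve. The technician records survival and shape, and graphs measured height over intended height against separation.

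**Question 3. How do those measurements become a recipe?**

Low, crooked or lost blocks, at an exposure that single planes survive, call for closer planes. Added power tends to make a faulty stack taller without making it sound, and slower mirrors are no dependable cure. Sound blocks that overshoot point to overcuring. The recipe takes the greatest separation that reproducibly gives intact blocks near 550 µm, then gains throughput from faster scanning. Images of an actual cradle before and after development confirm it. The fivefold figure derives from one resin and objective, and its mechanism is unconfirmed, so each new resin, developer or lens needs fresh blocks.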